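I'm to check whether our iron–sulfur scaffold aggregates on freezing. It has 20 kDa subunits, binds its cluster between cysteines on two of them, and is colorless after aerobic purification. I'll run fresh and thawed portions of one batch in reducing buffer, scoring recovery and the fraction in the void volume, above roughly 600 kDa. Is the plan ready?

I'll be sizing a protein whose binding site hasn't been deliberately filled, and such sites can pick up substitutes from their surroundings. With this scaffold, a stray metal probably can stand in for the cluster and hold two subunits together. Anyone reading the peak as the apo state could be out by a factor of two.

Could that change my answer? A monomer is 20 kDa and a dimer 40 kDa. Both elute far behind the void, so both count as unaggregated. And the question concerns this batch as it stands, including whatever it carries.

I'll run it as written, injecting equal volumes of fresh and thawed material, integrating the void and total peak areas, and reporting whether freezing increases aggregate or reduces recovery.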